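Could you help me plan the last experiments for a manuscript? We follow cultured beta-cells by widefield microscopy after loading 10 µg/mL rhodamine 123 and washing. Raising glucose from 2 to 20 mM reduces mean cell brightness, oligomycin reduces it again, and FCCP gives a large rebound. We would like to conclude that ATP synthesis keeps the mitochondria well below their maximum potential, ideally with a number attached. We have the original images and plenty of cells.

Your first priority is to find out whether cytosolic dye really falls after oligomycin. The drug can reduce the fluorescence of the mitochondria themselves, which provide upward of 90% of the cell's light. Slight dimming then passes for strong hyperpolarization, and your FCCP rebound cannot exclude it.

**Get suitable images.** Nuclei and mitochondria must be distinguishable, or the oligomycin step should go uninterpreted. If necessary, repeat your loading for 30 minutes at 37°C, wash, and image at 60×, NA 1.4 and roughly 0.2 µm per pixel. Record a baseline and your usual additions, ending with 1 µM FCCP.

**Separate the signals.** Isolate the mitochondria with a spatial high-pass filter, then build a maximum projection of the entire filtered time course. Select nuclear patches that remain empty throughout. From unfiltered, background-corrected images, calculate F/F_baseline in those patches, which track cytosolic dye and should brighten with FCCP.

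**Make the decision.** Set this trace against the whole-cell and filtered mitochondrial traces. Keep your claim only if the nuclear signal also drops. A level nucleus suggests that glucose has already brought the potential close to its limit, although ATP synthesis may well be active. This comparison also tests for the artifact in primary cells, where it has not been established.

**Obtain the number separately.** Nuclear traces are only semiquantitative. Equilibrate fresh cells for 2–3 hours in 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, and 1 µM each of tetraphenylborate and zosuquidar, maintaining all four throughout. After your additions, follow TMRM decay for 20 minutes in valinomycin, antimycin and oligomycin. Raise potassium stepwise to 80 mM, then depolarize fully with paraformaldehyde and gramicidin in high potassium. Calculate millivolts with a kinetic redistribution model, supplying measured mitochondrial volume fraction and dye binding. Expect around 40 mV from glucose, and be prepared for oligomycin to add nothing.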